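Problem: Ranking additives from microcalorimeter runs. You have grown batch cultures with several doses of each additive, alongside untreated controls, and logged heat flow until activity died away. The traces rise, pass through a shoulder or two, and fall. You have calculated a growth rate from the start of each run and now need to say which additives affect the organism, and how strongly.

Cumulative heat tracks biomass formed and nutrient consumed, so each trace records how growth responds as food runs out. An early rate misses later metabolic phases, and it blends maximal rate with nutrient affinity, whose changes can cancel. Separate these before ranking.

1. Plot heat flow P against cumulative heat H. Cut at peaks and shoulders into consecutive phases, without resetting H.
2. Fit each phase with P = r0·H·(H0 − H)/(H0 − H + Hf), omitting transitions and late tails. Here r0 is maximal rate, H0 is heat at nutrient exhaustion, and Hf is the half-saturation constant.
3. For matching phases, calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control.
4. Plot y against x and rank additives, phase by phase, by distance from the control at (0.5, 0.5). A vertical drop means a lower maximal rate, movement toward the origin means lower apparent affinity, and a sideways shift means compensation.

Aim for a residual standard deviation below about 1.5% of peak power. Phases peaking near H0/2 cannot separate the two parameters, and those peaking earlier should not be fitted.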